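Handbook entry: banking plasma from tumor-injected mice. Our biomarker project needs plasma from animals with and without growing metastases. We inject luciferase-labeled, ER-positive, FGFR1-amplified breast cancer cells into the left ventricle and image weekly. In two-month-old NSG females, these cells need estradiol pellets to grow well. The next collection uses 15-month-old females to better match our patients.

Most people would omit the pellets and label those mice disease-free controls. However, hosts over a year old can support brain and body metastases without estradiol, even after ovariectomy. Estrogen dependence varies with the host.

1. Plan for extracranial disease in most or all old injected mice, and set systemic humane endpoints. Draw tumor-free plasma from uninjected age-mates.
2. Compare young ovariectomized mice, with and without estradiol, against old intact and ovariectomized mice, so that age and hormone effects can be separated.
3. Inject N = k/(s × p) for k affected survivors, because age alone kills some animals. Assuming survival s = 0.65 and incidence among survivors p = 0.8, six donors require about 12 mice.
4. Image head and body separately for several months, since brain disease develops slowly. Require signals that rise above tumor-free background.
5. Label samples only after ex vivo organ checks and blinded brain histology, because total signal cannot identify sites.
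6. Pilot first, since the evidence rests mainly on one line.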